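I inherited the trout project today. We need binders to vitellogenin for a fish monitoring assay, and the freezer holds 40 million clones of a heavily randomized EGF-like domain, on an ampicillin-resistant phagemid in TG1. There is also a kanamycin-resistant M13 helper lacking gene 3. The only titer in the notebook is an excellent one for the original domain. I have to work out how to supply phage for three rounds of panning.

Ordinarily I would superinfect the TG1, but that can leave a randomized library orders of magnitude below its parent. The notebook titer tells me nothing about harmful variants, which might spread between producers through F pili. That is only a hypothesis, so I'll superinfect small cultures of parent, library and both together. Good library yields would let me carry on normally, while a mixture far below its parent share would indicate suppression.

If yields collapse, I need producers without pili, and they must already contain the helper. I'll transform DH5alpha with helper DNA, make it electrocompetent, and electroporate plasmid purified from the helper-free library. This transfer is my bottleneck, since keeping about 95% of evenly represented clones takes 120 million transformants.

Once recovered, the cells go into a non-baffled flask overnight at 32°C with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL. I'll look for at least 10^10 ampicillin-resistant units per mL on TG1. Each round's eluate also goes into TG1, followed by another plasmid prep and electroporation, so I'll freeze enough competent cells now.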